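Can a cell look fit for work that it no longer does? In some ageing fruit fly mutants, nerves on the flight muscles keep their length or grow while their synapses deteriorate. The usual stain shows membrane regardless of its condition.

Algae kept in darkness can likewise give a respectable fluorescence reading when their photosynthetic electron flow is undetectable. The reading reflects potential, without testing sustained work. Either sign can outlast the success it supposedly certifies.

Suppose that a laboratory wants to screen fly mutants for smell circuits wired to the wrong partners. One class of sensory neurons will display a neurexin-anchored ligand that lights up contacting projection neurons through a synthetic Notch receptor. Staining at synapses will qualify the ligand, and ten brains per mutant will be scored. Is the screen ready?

Here too, appearance is standing in for function and may overrate it. Synaptic staining, like nerve length or algal fluorescence, leaves the decisive question open: do only connected cells respond? If others do, normal wiring could be scored as faulty.

Neurexin-anchored ligands can indeed label non-partners despite convincing staining, probably by signalling outside synapses. Not every laboratory finds this, so run a pilot in normal flies, including the more promising synaptobrevin and syndecan anchors. Count labelled neurons serving a single glomerulus, or input cluster, other than the donors' own. Screen only with a ligand that lights expected partners and keeps these errors at ligand-free background.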